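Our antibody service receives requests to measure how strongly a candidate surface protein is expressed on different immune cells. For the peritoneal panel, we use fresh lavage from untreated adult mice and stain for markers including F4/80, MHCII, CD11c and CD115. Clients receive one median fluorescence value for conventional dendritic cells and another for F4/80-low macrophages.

1. Follow cold surface staining with fixation, permeabilization and RELMα staining, because CD64 and CD206 cannot fully separate these populations.
2. Isolate the CD115+ CD11c+ events within the F4/80-low MHCII+ gate. They contain both lineages, so trusting CD115 would blend dendritic cells into the macrophage median.
3. Set RELMα positivity with a fluorescence-minus-one tube processed alike, since fixation alters background.
4. Before taking medians, pool positive events with CD115+ CD11c− macrophages and negative events with CD115− CD11c+ dendritic cells. Call the latter assignment presumptive, because purity is unproven.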